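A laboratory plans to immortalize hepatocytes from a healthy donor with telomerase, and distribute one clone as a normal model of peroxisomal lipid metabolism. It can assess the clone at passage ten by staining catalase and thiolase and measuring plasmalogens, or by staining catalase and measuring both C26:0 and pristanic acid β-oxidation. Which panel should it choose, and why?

Model answer: A few tests are being used to certify a whole organelle. Where an organelle has separate supply routes, several reassuring results mean little if all of them can survive the loss of the same route.

The second panel has this weakness. The existing hepatocyte line IHH passes it while lacking PEX7, the receptor for PTS2 import, and being markedly deficient in α-oxidation and plasmalogens. An independent clone cannot be presumed to share that defect, but if it did, it would be distributed as normal.

The laboratory should choose the first panel, which tests each route separately. Punctate catalase shows PTS1 import, and diffuse thiolase beside it would indicate selective PTS2 failure. HepG2 cells or control skin fibroblasts are suitable staining controls. Plasmalogens should be measured against control fibroblasts in the same assay, because HepG2 levels can themselves be very low.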